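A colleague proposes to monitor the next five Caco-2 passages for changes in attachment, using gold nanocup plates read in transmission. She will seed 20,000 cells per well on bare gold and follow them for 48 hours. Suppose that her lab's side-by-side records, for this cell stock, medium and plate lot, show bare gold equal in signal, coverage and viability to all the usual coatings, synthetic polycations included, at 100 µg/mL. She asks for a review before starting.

The plan is sound. A reviewer would ordinarily question bare gold, because Caco-2 cells on nanocup plates can attach less well and give less signal there than on a coat of 100 µg/mL polyethyleneimine (PEI). For someone setting up the assay afresh, the advice would be to start with that coat and 20,000 cells per well. However, results differ between labs, so that advice comes with a check against bare gold, and PEI earns its place only by raising both signal and coverage while keeping the cells healthy.

Her records already supply that check. They cover the polycation coatings, the class to which PEI belongs, and they apply to the very cells, medium and plates she will use. Whatever makes bare gold do equally well in her lab, coating would cost two hours and two washes for no gain. Her density is also appropriate, being well above the 5,000–10,000 cells per well that give sparse signals.

She should keep the gold bare, subtract her cell-free blanks as usual, and run all five passages as proposed.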